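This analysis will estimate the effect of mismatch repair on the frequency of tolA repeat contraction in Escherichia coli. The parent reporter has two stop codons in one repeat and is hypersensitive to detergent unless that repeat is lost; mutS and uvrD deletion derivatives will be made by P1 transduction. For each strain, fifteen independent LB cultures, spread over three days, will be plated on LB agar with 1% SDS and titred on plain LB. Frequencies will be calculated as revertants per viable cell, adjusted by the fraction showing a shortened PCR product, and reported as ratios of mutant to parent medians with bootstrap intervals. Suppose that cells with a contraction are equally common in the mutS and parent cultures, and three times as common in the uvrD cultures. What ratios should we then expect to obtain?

I need to know whether a cell with a contraction is equally likely to be counted in all three backgrounds. My first concern is that the repair deletions might themselves reduce survival on SDS, which the plain LB titre would not reveal. To erase a threefold increase, uvrD revertants would have to plate at a third of the efficiency of parent revertants. But SDS tolerance depends on the outer membrane and efflux, whereas MutS and UvrD act on DNA. Loss of uvrD causes some SOS induction and filamentation, but I would expect that to affect a minority of cells, and any general loss of viability also lowers the LB count. Once TolA is restored, 1% SDS should be well tolerated, so I see no good reason for a penalty of that size.

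I also wonder whether these mutators could inflate the counts through point mutations. Even with a roughly hundredfold higher mutation rate, reverting two stop codons together should be far rarer than one deletion between repeats. Suppressors elsewhere might contribute colonies, but they would retain the full-length PCR product and be removed by the adjustment. They would only cause trouble if they so dominated the plates that shortened products were hard to find, which seems unlikely given how readily tandem repeats contract.

I therefore expect the measured ratios to follow the true frequencies, at about 1 for mutS relative to the parent and about 3 for uvrD relative to the parent.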